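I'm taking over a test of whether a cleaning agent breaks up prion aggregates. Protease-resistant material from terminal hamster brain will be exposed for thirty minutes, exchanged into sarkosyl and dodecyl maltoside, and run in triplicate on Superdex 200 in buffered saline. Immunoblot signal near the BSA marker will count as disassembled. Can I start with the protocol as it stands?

This scores lateness as smallness, while sticky particles pass out of their detergent. Binding to resin also makes things late, so intact aggregates could earn a useless cleaner a pass.

Detergent-treated prions can elute by BSA anyway, apparently stuck until micelles lift them off, and those micelles can dominate scattering. Terminal-stage particles are mostly hundreds of kilodaltons upward, though early or amplified ones can be small. Labs don't all agree, so I'll check ours before starting.

I'll run unexposed material with and without detergents in the running buffer, watching for a shift toward the void. Then I'll put exposed and unexposed loads and peaks on velocity gradients, with and without detergent, beside monomer and standards. I'll score disassembly only if exposure moves the signal toward the top.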